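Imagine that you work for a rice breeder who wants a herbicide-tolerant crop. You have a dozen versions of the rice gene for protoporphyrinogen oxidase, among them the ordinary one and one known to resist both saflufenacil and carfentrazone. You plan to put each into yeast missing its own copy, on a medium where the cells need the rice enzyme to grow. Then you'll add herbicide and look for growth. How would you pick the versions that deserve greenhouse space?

You'll be tempted to make one big flask of agar and split it between the herbicides. But consider what happens in yeast carrying PPO1 from the weed Bassia scoparia. Saflufenacil inhibits it more at pH 3 than at pH 6. Carfentrazone inhibits it more at pH 6 than at pH 3. Choose one pH for both, and you can weaken a herbicide until wild type looks resistant.

Why? One hunch is that acid keeps saflufenacil uncharged and helps it slip into cells, though I wouldn't be shocked if it were stability, solubility or efflux. For carfentrazone, I couldn't tell you.

With the weed enzyme, 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6 stop nearly all wild-type growth while resistant variants thrive. Those doses are hundreds of times the enzyme IC50s. For rice they're my opening bet, and I'd try going lower too.

So here is what you do. First, prepare glycerol-ethanol agar at pH 3 and at pH 6. Second, mix in each herbicide at 0, 5, 20, 100 and 500 µM. From a 100 mM stock in DMSO, the top dose takes 5 mL per liter, so bring every plate up to that much DMSO. Third, spot wild type, your known resistant version and yeast with an empty vector. Fourth, look at the herbicide-free plates, where both rice strains must grow and the empty vector must not. Fifth, for each herbicide, take the pH and lowest dose that stop wild type and leave the resistant strain growing. If one pH manages that for both, by all means share it.

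Sometimes nothing works. Fomesafen is a potent inhibitor of the weed enzyme and controls plants, yet put 500 µM on the plate surface and that yeast grows at either pH. If one of your compounds behaves like that, take it to purified enzyme or whole plants. Award greenhouse space for yeast growth only when wild type on the same plate has stopped.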